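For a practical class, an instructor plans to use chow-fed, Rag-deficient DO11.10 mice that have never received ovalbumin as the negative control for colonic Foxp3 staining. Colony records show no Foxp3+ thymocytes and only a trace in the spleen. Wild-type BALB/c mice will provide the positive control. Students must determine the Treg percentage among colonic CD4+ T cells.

**Must the transgenic colon be negative?**

No. Its Foxp3+ percentage can exceed the wild-type level of roughly 10–30%, even with those thymus and spleen records.

**Would Helios, Neuropilin-1 or Treg-specific demethylation prove that any positive cells came from the thymus?**

No. This gut population can share all three features with thymic Tregs.

**How should the instructor establish the baseline?**

She should stain untreated animals beforehand, for every tissue and diet used. Purified food reduces the population without removing it, and findings vary among laboratories, so her own colony needs checking.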